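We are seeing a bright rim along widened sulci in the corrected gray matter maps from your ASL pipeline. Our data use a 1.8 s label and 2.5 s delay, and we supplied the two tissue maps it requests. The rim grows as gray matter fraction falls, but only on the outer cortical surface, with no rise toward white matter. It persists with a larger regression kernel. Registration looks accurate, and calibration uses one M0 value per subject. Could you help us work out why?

My best bet is labeled water in sulcal CSF, where its long T1 preserves signal at your delay. A two-tissue correction assumes CSF contributes nothing, so that signal gets assigned to gray matter. This would explain both the outer rim and why a larger kernel fails.

Add a CSF map (one minus gray minus white, within an intracranial mask that includes the sulci) as a third regressor on the difference images. Estimates should fall mainly along the sulci and barely change above 90% gray matter. Ignore the CSF coefficient where the kernel holds little CSF.

Lingering pial arterial signal can mimic the rim, but is patchier and should fall with vascular crushing or a longer delay. The CSF coefficient absorbs that too, so don't read it as water exchange. Also check the segmentation for missed cortex.

If the three-tissue fit is unstable, report voxels above 70% gray matter and covary for CSF fraction.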